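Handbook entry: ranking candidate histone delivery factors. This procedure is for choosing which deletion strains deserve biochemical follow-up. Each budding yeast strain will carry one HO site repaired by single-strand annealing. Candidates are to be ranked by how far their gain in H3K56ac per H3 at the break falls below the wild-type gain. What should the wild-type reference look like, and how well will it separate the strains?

Expect no gain in untreated wild type, and thus no usable reference, because sirtuin deacetylation prevents buildup.

1. Split each culture, adding 25 mM nicotinamide to half, to expose the rise.
2. Harvest frequently from induction through repair, because the signal fades even with the drug.
3. Calculate (H3K56ac IP/input)/(H3 IP/input) against precut values, near the break and at uncut SMC2, to distinguish local from general changes.
4. Follow repair and H3 recovery, since differences could distort the comparison.
5. Rank delivery only once treated wild type shows a local rise. Score reassembly defects by total H3.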